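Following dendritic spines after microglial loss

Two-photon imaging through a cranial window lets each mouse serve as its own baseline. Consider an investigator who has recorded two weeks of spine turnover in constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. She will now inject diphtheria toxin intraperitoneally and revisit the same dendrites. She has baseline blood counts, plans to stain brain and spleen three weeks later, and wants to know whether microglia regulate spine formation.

Her injection reaches far beyond the window. Adult lung interstitial macrophages express both driver genes and die at roughly a tenth of the dose that reduces microglia. They can recover within a week, so even adding lung to her final harvest could miss the loss.

A separate pilot should precede imaging. Select organs by screening both genes in body-wide expression data, always including lung. Give single doses of 0, 50, about 150, and 500 ng per mouse, and treat receptor-negative littermates as controls. Collect brain and peripheral organs together on days 1, 3 and 7, and during the imaging period. Obtain absolute interstitial macrophage counts by flow cytometry, first excluding the abundant alveolar macrophages that would conceal their disappearance.

If no dose affects microglia alone, image an additional low-dose group, having confirmed that it loses the lung cells while keeping its microglia throughout. Altered spine turnover in that group argues against a purely microglial cause, although other high-dose effects remain uncontrolled. The dose gap is approximate and rests on one cross, so each new driver, route or toxin lot requires titration.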